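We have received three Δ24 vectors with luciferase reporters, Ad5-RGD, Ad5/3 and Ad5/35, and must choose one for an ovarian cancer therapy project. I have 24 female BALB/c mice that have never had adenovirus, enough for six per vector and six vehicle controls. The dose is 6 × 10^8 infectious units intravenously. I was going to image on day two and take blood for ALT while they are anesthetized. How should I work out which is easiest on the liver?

The most important change is to bleed every group at about 12 hours as well as at 48–72 hours. Incoming capsids can kill Kupffer cells, the liver's macrophages, and the accompanying enzyme rise may be over by day two. Your current schedule could therefore pass a toxic vector. Keep the later sample too, since injury linked to viral gene expression in the liver appears then and can be severe.

1. Before dosing, agree on humane endpoints and permitted blood volumes. Write down each stock's physical particle dose, because matched infectious units can conceal unequal capsid loads.
2. Stay with the mice after injection. Lethargy, prostration and bluish extremities may appear at 10–30 minutes and then pass. Continue observations and weighing through 72 hours.
3. Take both bleeds from all four groups, handling the vehicle mice identically.
4. Assay ALT and AST for hepatocyte injury, plus LDH as a nonspecific indicator of Kupffer cell death. Early ALT may rise similarly with all three capsids and fail to separate them.
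5. Image luciferase separately. A severalfold difference in signal is no basis for ranking toxicity.
6. Run one-way ANOVA at each time, using Tukey's test between vectors or Dunnett's test for comparisons against vehicle.
7. Read the enzymes alongside signs and weights. If you can obtain extra mice, confirm Kupffer cell loss by flow cytometry at 12 hours, since numbers can recover by 72.

Favor the vector that does well at both times. You may see only an early rise, but the evidence for that pattern is thin, and labs disagree about late injury. Check your own conditions with a pilot at 6, 12, 24, 48 and 72 hours against vehicle, as 12 hours may not be the peak. Human adenoviruses replicate poorly in mice, so a clean late result cannot establish safety in patients.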